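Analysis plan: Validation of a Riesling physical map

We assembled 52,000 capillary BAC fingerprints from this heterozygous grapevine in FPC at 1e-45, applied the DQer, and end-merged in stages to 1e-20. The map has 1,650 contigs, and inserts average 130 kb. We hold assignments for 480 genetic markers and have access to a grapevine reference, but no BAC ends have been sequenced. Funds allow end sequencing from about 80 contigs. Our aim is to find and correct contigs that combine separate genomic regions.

Rationale. Selection will be driven by the remaining fraction of questionable (Q) clones. The DQer only reassembles at stricter cutoffs, so initial false joins with strong band sharing can persist with their Q clones. An audit of weak merges would overlook these joins, and most may hold even at 1e-60.

Ranking. For every final contig, we will calculate Q fraction as Q clones divided by total clones. We will work downward from the highest, concentrating on values above roughly 20%, or twice the map average. Tiny contigs with one Q clone will be discounted.

Additional samples. We will include contigs with markers from different linkage groups, taking Q-rich ones first. About twenty places will be reserved for random low-Q contigs and late merges, which can also be wrong.

Anchoring. We will sequence BAC ends along each selected contig, mask repeats, and align them to the reference. A clone will count only if its ends map unambiguously, in consistent orientation, within about 260 kb, which is twice the mean insert length.

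Classification. A contig will be called chimeric if at least two clones anchor to one chromosome and at least two others to another. We will also inspect distant clusters within chromosomes. A single discordant clone will be removed or have its marker assignment corrected, and its contig will be kept, since raw marker conflicts can greatly overstate chimerism. Allelic clones aligning to the same interval will not count as false joins.

Repair. Confirmed chimeras will be rebuilt more stringently, then split manually according to the anchors if they persist. Every piece must map to one region. Q fraction alone will never justify a split.

Calibration. The threshold rests on little evidence, its false-positive rate is unknown, and results elsewhere are mixed. We will compare confirmation rates in the high-Q and random samples, then adjust the threshold or widen the search.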